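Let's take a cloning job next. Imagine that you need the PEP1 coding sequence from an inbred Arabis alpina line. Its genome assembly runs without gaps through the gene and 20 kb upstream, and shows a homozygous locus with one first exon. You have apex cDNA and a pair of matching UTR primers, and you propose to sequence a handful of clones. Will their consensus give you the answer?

Look at the genomic sequence first, because it settles this question. You may remember that in the accession Dor, PEP1 carries two tandem copies of exon 1, so swapping the forward primer swaps the majority clone. That is why we normally try a second forward primer at an unsequenced locus. Here, however, the assembly includes the upstream region and shows a single first exon in a homozygous gene. There is no rival copy for your primer to favour. Use your one pair, sequence the clones, and take their consensus.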